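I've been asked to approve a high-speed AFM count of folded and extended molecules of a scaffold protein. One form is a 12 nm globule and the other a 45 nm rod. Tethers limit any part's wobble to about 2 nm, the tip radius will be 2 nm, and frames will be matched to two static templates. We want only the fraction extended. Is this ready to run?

Tip broadening is the obvious worry, but a tip this sharp adds only several nanometres to either form.

More interesting is that the templates treat a moving object as still. A fit denied the true explanation will use any other it has, which here means conformation. Motion between scan lines makes edges ragged, and where states differ by a small domain shift, that can decide the winner.

I do expect ragged edges. To change my count, though, they would have to bridge a length difference of 33 nm, and a 2 nm wobble cannot make a globule into a rod. I'll approve the plan as written: match both templates, take the better score, and report the fraction extended.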